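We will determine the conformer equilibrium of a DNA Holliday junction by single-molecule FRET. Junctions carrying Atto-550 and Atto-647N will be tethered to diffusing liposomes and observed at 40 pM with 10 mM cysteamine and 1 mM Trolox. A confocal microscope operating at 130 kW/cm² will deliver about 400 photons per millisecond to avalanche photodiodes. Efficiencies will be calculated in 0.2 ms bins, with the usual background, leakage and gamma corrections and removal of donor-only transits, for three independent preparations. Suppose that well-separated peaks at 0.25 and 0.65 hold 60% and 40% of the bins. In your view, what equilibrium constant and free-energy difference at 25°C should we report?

Each junction spends nearly all its time equilibrating in the dark, then crosses the focus for a few milliseconds. Its dyes are driven hard during that visit, so saturation and dark states deserve a thought. However, Trolox and cysteamine help return dark dyes to service, and 400 photons per millisecond gives only about 2% dead-time loss for a typical 50 ns detector. A dark acceptor gives near-zero efficiency, while blinking within bins tends to smear the peaks. With about 80 photons per bin, shot noise is roughly 0.05, small against your 0.40 separation. Modest saturation might shift the peaks without moving many bins between them.

The other concern is that one conformer might be counted preferentially. Turning a true 50:50 mixture into 60:40 would require a 1.5-fold preference. Both conformers ride on the same kind of liposome and so have similar transit times, and a brightness difference that large is unlikely with these protected dyes. The resolved peaks also indicate that switching is slow relative to your bins.

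I would report K = [high FRET]/[low FRET] = 40/60 = 0.67. At 25°C, ΔG° = −RT ln K = +1.0 kJ/mol (0.24 kcal/mol) for the low-to-high conversion, so the low-FRET conformer is slightly favoured in your buffer.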